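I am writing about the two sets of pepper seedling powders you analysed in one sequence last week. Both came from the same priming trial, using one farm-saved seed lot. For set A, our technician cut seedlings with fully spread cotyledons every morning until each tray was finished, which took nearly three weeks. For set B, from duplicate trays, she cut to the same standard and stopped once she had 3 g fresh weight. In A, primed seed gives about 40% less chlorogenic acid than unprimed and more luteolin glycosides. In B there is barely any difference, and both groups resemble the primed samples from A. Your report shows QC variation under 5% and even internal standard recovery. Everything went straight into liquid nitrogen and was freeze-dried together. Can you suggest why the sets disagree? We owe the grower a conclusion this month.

The likeliest explanation is the stopping rule. Set A contains essentially every seedling, while B contains only the earliest 3 g. Farm-saved pepper seed often emerges unevenly, and priming brings the slow seeds forward. Unprimed A would then be the only group rich in late seedlings. If those have more chlorogenic acid and less luteolin glycoside, the other three groups would look alike, as they do.

Differences between the duplicate trays, such as light or moisture, come a distant second, though check whether the sets sat on different shelves. The QC results and shared processing make an analytical cause unlikely.

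Start with your technician's records. I would expect both B groups and primed A to have similar cutting dates, with unprimed A trailing well behind. If any daily cuts were kept separate, send us early and late ones. Otherwise, confirmation means sowing four trays per treatment, harvesting to completion, and weighing and analysing early, middle and late fractions separately. Allow four to six weeks.

For this month's report, use A, provided its replicate trays agree, and do not average it with B. You could tell the grower: "In this seed lot, priming gave about 40% less chlorogenic acid and more luteolin glycosides across the whole crop. The earliest seedlings barely differed, so the effect probably reflects fewer late seedlings after priming, which we have yet to confirm."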